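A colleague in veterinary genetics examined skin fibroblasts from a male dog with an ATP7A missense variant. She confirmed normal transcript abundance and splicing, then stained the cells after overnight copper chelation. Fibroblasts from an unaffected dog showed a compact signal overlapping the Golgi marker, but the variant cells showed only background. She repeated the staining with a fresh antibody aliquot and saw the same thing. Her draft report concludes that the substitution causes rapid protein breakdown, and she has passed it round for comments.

Blot whole-cell lysates from both dogs before drawing any conclusion about breakdown. Use equal loading and, if available, ATP7A-deleted canine cells to verify the band.

The staining was carefully done, but repeating it repeats its blind spot. At endogenous levels, ATP7A stands out mainly through its concentration in the trans-Golgi network. A variant that cannot accumulate there may be invisible while fully abundant. With normal RNA, this should be her leading hypothesis. Support for that ranking comes from only a few human lines, but she can check the visibility problem in dogs by copper-loading the unaffected cells and seeing whether their signal fades.

If the variant band is normal, the report should say that the protein is present and fails to concentrate in the Golgi. Its exact whereabouts would need fractionation or surface labelling. If the band is reduced, instability becomes reasonable, and more protein after growth at 30 °C than at 37 °C would support a folding defect. At present, the draft can claim only that no Golgi staining was detected.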